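With a curated Vibrio reference, Vibrio-targeted hsp60 (groEL) amplicon sequencing resolves species far better than 16S, but its read shares distort cell shares. In mixtures of cultured vibrios, *V. vulnificus* and *V. cholerae* are overrepresented. When each makes up about a tenth of the cells, expect a little over twice that share of reads. Inflation shrinks to about 1.3-fold when each makes up nearly a third. Other species are distorted too: *V. parahaemolyticus* is modestly inflated, while *V. diabolicus* and *V. sinaloensis* come out severalfold too low. Ranking species by reads can therefore put a minor species above a dominant one.

**Why it happens**

The cause is not established. *V. vulnificus* and *V. cholerae* carry hsp60 on both chromosomes, which may contribute, but a twofold copy difference cannot explain the whole spread among species. Greater primer affinity is another possibility, as is more extracted DNA per counted cell, particularly for *V. vulnificus*. Halving their reads is therefore not a calibration.

**What to do**

A workable analysis uses genome-derived references trimmed to the amplicon, including both hsp60 copies where present, and sums the copies within each species. Requiring 90% identity to a Vibrio reference is a workable filter for off-target reads.

Measure your own bias, because sequencing depth and agreement between replicates cannot reveal it. Run replicated even and uneven mixtures of counted cells of your main species through the same extraction and PCR as your samples, and compare read shares with cell shares.

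If the mismatch matters for your question, the first thing to try is an efficiency correction. From the even mixture, calculate each species' efficiency as read share divided by cell share. Divide sample read shares by these efficiencies and rescale them to sum to one, trying a range of values for uncalibrated species. This assumes constant relative efficiencies, so confirm that it recovers your uneven mixtures. Even then, its accuracy in field samples is not established.

**Where it applies**

This pattern holds for cultured mixtures with one primer pair (Vib-hspF3-23/Vib-hspR401-422), one extraction kit and a 30-cycle PCR. *V. campbellii* shows little bias there. Switching to 16S is no fix: it underrepresents *V. cholerae*, and Vibrio-specific 16S also inflates *V. vulnificus*. The hsp60 bias remains open in seawater or oyster samples, with other primers or cycling conditions, and when the two species are rare, so check whatever your setup.

Unless your mixtures support conversion to cell shares, report read shares, and flag those of *V. vulnificus* and *V. cholerae* as possible overestimates of their cell shares.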